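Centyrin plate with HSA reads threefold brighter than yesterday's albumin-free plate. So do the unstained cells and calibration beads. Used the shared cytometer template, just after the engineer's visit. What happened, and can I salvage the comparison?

The cytometer's sensitivity almost certainly changed at the service, through altered detector voltage or gain, or better laser alignment. HSA cannot brighten beads that never touched it, and a shared template doesn't guarantee the same response. You can probably salvage the comparison:

1. Compare voltages or gains in the two days' FCS metadata, along with compensation and whether you used area or height. Identical settings point to an optical change, which the service report may confirm.

2. If you ran the same bead lot on both days, use each day's beads to convert sample medians to calibrated units. If all resolved peaks moved by the same factor, simply divide today's values by it.

3. Subtract each day's corrected unstained median, and correct the display channel separately before normalizing to it. The unstained cells should now roughly agree between days.

4. Exclude wells that hit the top of the scale, since rescaling cannot recover clipped signal.

If yesterday's bead file is unusable, scaling by unstained cells gives only a rough answer because dim signals are noisy.

Since everything rose about threefold, expect little or no HSA effect after correction. Albumin is still confounded with day, so confirm any difference that matters by staining a few clones with and without HSA on one plate. Save your own template with bead target values, and check those before each run.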